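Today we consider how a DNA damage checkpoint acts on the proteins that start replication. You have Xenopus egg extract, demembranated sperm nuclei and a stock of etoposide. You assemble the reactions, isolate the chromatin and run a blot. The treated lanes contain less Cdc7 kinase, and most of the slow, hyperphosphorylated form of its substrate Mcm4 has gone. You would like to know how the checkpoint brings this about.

Most people would mix drug, sperm and extract together and credit every change to the checkpoint. But topoisomerase II loads rapidly onto decondensing sperm chromatin, and 300 µM etoposide traps it there. The nuclei stay small and bind less Cdc7, even when caffeine blocks the checkpoint.

That matters because Cdc7 is normally in excess. Checkpoint kinases recruit the phosphatase PP1, yet Cdc7 outpaces it. Your missing Mcm4 shift probably needed both the phosphatase and the accidental kinase shortage.

So put the sperm in first, at 23 °C, and add etoposide or vehicle about 30 minutes later, once the microscope shows decondensed nuclei. Adjust this for each extract, since replication follows soon afterwards.

Laboratories have had mixed results, and the link between assembly and Cdc7 is inferred, so check for yourselves. Compare additions at 0, 15 and 30 minutes, with and without 5 mM caffeine, harvesting 40, 60 and 90 minutes after the sperm. Measure nuclear size, blot for topoisomerase II, Cdc7, Mcm4 and PP1, and verify that late addition still activates the checkpoint. Split the Mcm4 band into equal upper and lower halves and calculate 100 × upper signal / total signal.

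Now read each caffeine response separately. If Mcm4 recovers while Cdc7 stays low, report checkpoint-dependent loss of phosphorylation and checkpoint-independent loss of Cdc7. Rescue establishes only that the checkpoint is necessary.

To reveal its action in properly assembled nuclei, combine 100 µM aphidicolin with a partly inhibitory dose of the Cdc7 inhibitor PHA-767491, roughly 0.75 µM. The shift should nearly vanish unless caffeine is present. To watch dephosphorylation itself, add 50 µM PHA-767491 at 60 minutes and sample over three minutes, expecting faster loss with etoposide. Finally, block PP1 with 1.2 µM inhibitor-2, which should restore the shift without restoring replication.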